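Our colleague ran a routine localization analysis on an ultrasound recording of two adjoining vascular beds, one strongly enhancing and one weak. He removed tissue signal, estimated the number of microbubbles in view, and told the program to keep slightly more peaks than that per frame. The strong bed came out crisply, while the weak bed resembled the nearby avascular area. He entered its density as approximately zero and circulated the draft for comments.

In filtered ultrasound frames, clutter and noise peaks can be brighter than real bubbles in small vessels. Keeping a fixed number of the strongest peaks may thus eliminate a weak bed, even when that number exceeds the bubble estimate. The crispness of its neighbor offers no reassurance, and the zero is not yet supported.

We request two revisions. Most importantly, if frames reached his maximum, he should delete that one setting and reconstruct again. Branching vessels that surpass the avascular background would show the zero to be an artifact. Displacement by brighter peaks is a likely but unproven explanation, so this direct check matters.

Second, he should not substitute a density from that reconstruction, which will include false events. Quantification needs motion correction, singular value filtering, subtraction of a representative avascular region's intensity standard deviation, and separation of flow directions, all before unrestricted localization. Only tracks persisting for at least 10 consecutive frames should count, and the avascular area should end up almost bare. For now, the entry should read "not reconstructed with these settings."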